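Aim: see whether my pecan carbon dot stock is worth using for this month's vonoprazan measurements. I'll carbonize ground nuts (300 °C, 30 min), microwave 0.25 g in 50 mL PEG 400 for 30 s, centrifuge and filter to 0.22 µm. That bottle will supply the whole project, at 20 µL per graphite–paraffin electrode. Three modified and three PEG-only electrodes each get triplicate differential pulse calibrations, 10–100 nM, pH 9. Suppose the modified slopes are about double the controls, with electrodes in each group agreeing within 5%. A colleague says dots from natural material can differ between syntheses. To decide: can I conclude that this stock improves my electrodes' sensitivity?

Reproducible dot synthesis relies on a consistent precursor, which a pure compound such as citric acid provides and pecans may not. Their oil, protein and mineral contents vary, so I agree that another synthesis could behave differently. To affect this decision, however, that variation would have to enter my measurements. One bottle supplies both the test and the whole project, so it contributes nothing here.

I next ask whether the carrier explains the gain. Ordinary carbon paste relies on a hydrophobic binder, and PEG could change its wetting and active area. My controls contain PEG too, which accounts for that. A twofold difference is also far beyond the 5% spread between electrodes. I haven't shown that dots, as opposed to other products of the preparation, are responsible, but my question concerns the stock as a whole.

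Could the bottle change within a month? It would have to lose much of its activity to erase a doubling, which seems unlikely for a filtered dispersion in viscous PEG kept capped and dark. Modest drift would show up in the calibrations of newly made electrodes.

Yes, I can conclude that this stock roughly doubles my electrodes' calibration slope relative to PEG-only paste for 10–100 nM vonoprazan at pH 9, and it is worth using this month. My colleague's point becomes relevant if I make another batch or claim that the recipe reliably gives the same gain.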